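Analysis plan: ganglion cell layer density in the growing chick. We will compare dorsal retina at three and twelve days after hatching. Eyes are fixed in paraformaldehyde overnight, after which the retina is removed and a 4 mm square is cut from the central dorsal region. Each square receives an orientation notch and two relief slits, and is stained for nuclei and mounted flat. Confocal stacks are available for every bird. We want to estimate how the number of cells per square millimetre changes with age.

Rejecting these squares because of their outline would discard valid counts. Corners and slits matter in living chick retina, where they can launch spreading depression, a depolarising wave that suppresses light responses. These retinas were fixed before they were cut, so they cannot support such a wave. We will therefore keep the squares and use the notches to locate matching regions. We will count nuclei in systematically placed fields away from cut edges, divide by field area, average within each bird, and compare ages with the bird as the unit of replication.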